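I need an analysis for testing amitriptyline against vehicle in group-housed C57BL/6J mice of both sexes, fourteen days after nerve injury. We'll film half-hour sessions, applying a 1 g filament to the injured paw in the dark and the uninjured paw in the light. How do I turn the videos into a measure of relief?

Any single score would fold together groups that needn't behave alike, and whatever stays constant dilutes whatever moves. In the extra-hand illusion, a wrong-sided rubber hand reduces felt ownership but barely affects felt touch, so a combined rating can miss the change.

My constant could be the females. On scant evidence, and for no known reason, they can fail to develop avoidance while males succeed. With equal numbers, I'd see half the male drug effect and undersell amitriptyline.

So vehicle mice must demonstrate avoidance within each sex first. Total time in light won't tell me, so I'll score the final five-minute percentage minus the opening one. Where controls clearly rise, I'll compare that shift between treatments, with a confidence interval. Pooling requires both sexes to pass and act similarly. A sex that fails goes into my report as inconclusive.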